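Seeing uncertain tumour-marker readings from a surgical microscope, one might hastily blame noise. Yet light leaking from a filtered lamp can tilt the spectral background upwards. If the software allows only a downward tilt, that light spills into the residuals and the marker estimate.

Perfusion MRI has a related trouble. Its standard correction allows signal from grey and white matter alone, so labelled water in the surrounding fluid is booked mainly as extra grey-matter flow. Each model is denied something real, and misuses the terms it has.

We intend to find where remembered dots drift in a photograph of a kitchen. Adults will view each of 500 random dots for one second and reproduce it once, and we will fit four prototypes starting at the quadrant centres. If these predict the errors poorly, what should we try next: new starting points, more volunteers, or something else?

Both suggestions preserve the restriction to four points, which corresponds to the forbidden tilt and the missing compartment. Pull from additional regions must become residual error or drag a prototype out of place, so rich structure could be dismissed as noisy memory. The imaging fits need just one term freed or added. Here the missing shapes are unknown and single responses say little, so the experiment must change.

A prototype fit can find too few attractors, even when restarted at the corners. Try serial reproduction, giving each answer to a fresh viewer through about 20 generations of 500 chains, and continuing until the distribution is steady. For a scene, smooth the final positions at about 0.04 of image size. Look for elongated, unequal concentrations near edges and vertices, and treat their number as specific to that smoothing and your one-second exposure.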